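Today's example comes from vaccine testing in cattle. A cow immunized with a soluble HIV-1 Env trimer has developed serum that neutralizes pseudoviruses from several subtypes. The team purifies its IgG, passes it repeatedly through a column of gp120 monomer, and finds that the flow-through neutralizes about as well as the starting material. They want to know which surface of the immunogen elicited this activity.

Notice that the column has not eliminated the N332 glycan patch. Among infected people, something like half of broad responses to that patch can survive such treatment. The team should therefore measure IgG potency on pseudoviruses missing its glycans singly and in pairs, because one glycan may cover for another. Weaker neutralization than on wild type across at least four strains supports N332 dependence, regardless of the column. The human evidence is mixed, and vaccinated cattle may differ, so with samples like these you should run both assays and compare them yourselves.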